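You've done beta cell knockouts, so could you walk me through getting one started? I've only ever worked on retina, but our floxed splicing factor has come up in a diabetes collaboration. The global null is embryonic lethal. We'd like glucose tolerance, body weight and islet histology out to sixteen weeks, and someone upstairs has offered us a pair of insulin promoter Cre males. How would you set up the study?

I haven't done bench work myself, but I'd start by finding out exactly which line those males are. The common RIP-Cre recombines in the hypothalamus and can impair glucose tolerance by itself, confounding both weight and glucose. Several transgenics, including MIP-CreERT, also carry a growth hormone minigene that alters islets. I'd choose the Ins1-Cre knock-in, even if you must import it, or Ins1-CreERT2 for adult deletion.

Breed Cre-positive flox/+ mice to flox/flox, genotype for germline deletion, and include floxed littermates and background-matched Cre-only controls. Aim for 10 to 12 per genotype per sex.

Record weight and fed glucose weekly from weaning. Test tolerance at 6, 10 and 15 weeks after a six-hour morning fast, giving 2 g/kg glucose intraperitoneally and sampling at 0, 15, 30, 60 and 120 minutes. Collect plasma for insulin at 0 and 15 minutes. Agree on humane endpoints beforehand, since diabetes could come early.

At sixteen weeks, remove the pancreas promptly because it digests itself, then weigh it and fix it flat overnight. Stain widely spaced sections for insulin, glucagon, Ki67 and cell death, and calculate beta cell mass.

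Take a few extra mice at four weeks to check deletion and splicing in isolated islets, because cells that escape Cre can replace the knockouts later.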